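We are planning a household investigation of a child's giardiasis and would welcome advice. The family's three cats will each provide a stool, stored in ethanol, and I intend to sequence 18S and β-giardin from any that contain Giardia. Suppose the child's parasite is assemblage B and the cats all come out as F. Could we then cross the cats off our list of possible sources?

No. Cats can give unambiguous F at both those genes and still yield B at glutamate dehydrogenase (GDH). Put every positive stool through all three assays, making sure your 18S fragment includes the 5′ sites that mark F. Repeat any conflict with blanks. GDH fails in about four-fifths of cats, so you could easily get no sequence from it, which would tell you nothing.

Also test each assay on B alone and on B diluted into F at several ratios and concentrations in stool extract, with replicates and blanks. If B is always recovered, report negatives as "no B detected" to that ratio. If F repeatedly displaces it, the prime suspect is assay bias, and I would try another assay. If B drops out unpredictably, extra replicates may help. In either failing case, mark the cats undetermined for now.

Finding B would make a cat a candidate source, without showing who infected whom. If you find none, report the loci that worked and keep the cats on the list while you investigate other exposures.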